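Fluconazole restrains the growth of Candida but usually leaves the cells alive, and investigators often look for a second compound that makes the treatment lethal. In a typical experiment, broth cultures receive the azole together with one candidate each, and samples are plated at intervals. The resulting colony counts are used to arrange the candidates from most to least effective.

A ranking drawn from initial kill rates, or from an experiment stopped at 48 h, can give top place to a combination whose survivors grow back. With fluconazole, cyclosporin A and brefeldin A may look equally strong after a day, yet the former can allow proliferation by the third day while the latter keeps counts near the detection limit. The deciding measurement should therefore be the viable count at 72 h.

First, read the MIC of fluconazole alone at 24 and 72 h. A rise greater than twofold signals tolerance, the slow growth that a partner should abolish. Strains without it may be uninformative.

Next, start replicate cultures at about 10⁵ CFU/ml, with untreated and single-drug controls. Cyclosporin A serves only as an early reference, and outperforming it late is weak evidence. Consider brefeldin A as the reference for durable killing.

Take samples at 0, 24, 48 and 72 h, even from apparently cleared cultures. Wash the cells and plate them on drug-free agar. An undiluted 100 µl portion gives a limit of 10 CFU/ml, while a wide dilution series keeps recovering populations countable.

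Order the candidates by net kill, which is log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h). Three logs is conventionally fungicidal. Separately report 24 h killing and rebound, which is log₁₀(CFU at 72 h) − log₁₀(lowest CFU), and weigh rebound against replicate variation. Candidates below detection are tied, although larger plated volumes or lower partner doses may separate them. Continue sampling if the order is still shifting.

Finally, confirm the leaders in a 72 h dose matrix. Resuspend each well, spot 2 µl onto drug-free agar and incubate for 24–48 h. Absent growth supports killing, though small spots miss rare survivors.

The evidence for regrowth covers few conditions and its cause is unsettled, so check both references in your own system. Undetectable counts prove neither sterility nor benefit in an animal.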